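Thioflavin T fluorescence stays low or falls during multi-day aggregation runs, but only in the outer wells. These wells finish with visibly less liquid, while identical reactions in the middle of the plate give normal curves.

This is almost certainly evaporation. Outer wells lose water fastest, which concentrates salt and protein, changes the liquid height and can leave fibrils dried onto the walls, outside the light path. Exclude those wells, because their kinetics can't be rescued by a volume correction.

There are three likely contributors, in this order:

- The seal is leaking at the edges. Use optical adhesive film rated for your temperature, apply it to a dry plate, and press around every well with a roller or paddle. A lid alone won't hold for days.
- The reactions have too little protection. Fill the outer ring with water or buffer and use the inner 60 wells of a 96-well plate. Aim for 150 to 200 µL in standard wells, or 80 to 100 µL in half-area wells.
- Uneven heating is driving water onto the film. Preheat the reader and, if possible, keep the top heater 1 to 2°C warmer than the bottom. Reading a clear-bottomed plate from below keeps condensation out of the measurement.

To tell these apart, inspect a finished plate and spin it briefly. If the volume comes back, the water had condensed or splashed onto the film. If it stays low, vapour escaped, and you may see lifted corners or wrinkles.

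Before using more protein, run a plate of buffer for 24 to 48 hours with your usual temperature and shaking. Weigh it before and after, and compare corner and centre volumes with a pipette. Aim for less than about 5% loss projected over a full run. In the real experiment, scatter replicates across the plate and include a few wells of preformed fibrils with ThT to reveal signal drift.

If losses persist, switch to heat sealing with a compatible plate, or incubate in a humidified shaker and transfer the plate for readings. Avoid topping up during a run, since opening and pipetting can alter nucleation and carry seeds between wells.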